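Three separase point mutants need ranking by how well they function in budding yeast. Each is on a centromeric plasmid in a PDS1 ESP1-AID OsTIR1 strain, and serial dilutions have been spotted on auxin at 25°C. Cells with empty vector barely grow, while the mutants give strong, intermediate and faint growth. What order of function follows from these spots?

Start from what limits growth. When a degron partly removes securin, separase can be activated yet poorly restrained, so weaker alleles may improve growth. That situation requires calibrating the direction with extra wild-type ESP1.

Here the degron is on separase itself, and securin is intact. Auxin therefore creates a shortage. Total activity equals the small chromosomal remainder plus the plasmid's contribution, and growth rises with that sum until it suffices. It follows that ordinary complementation applies. Using a wild-type plasmid as the reference, rank the strongest grower most functional and the faintest least.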